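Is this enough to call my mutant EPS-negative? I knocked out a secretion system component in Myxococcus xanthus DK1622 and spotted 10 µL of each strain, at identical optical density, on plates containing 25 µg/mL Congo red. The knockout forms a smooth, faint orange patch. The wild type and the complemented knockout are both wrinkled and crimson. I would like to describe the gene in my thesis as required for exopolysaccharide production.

Not yet. Secretion mutants can have weakened envelopes, and that much Congo red can suppress their growth, leaving little to stain even when EPS production is normal. Matching optical densities only equalizes the starting material. Complementation would repair either defect.

Spread triplicate tenfold dilutions on 1.5% agar with and without the dye, and count after five days at 33°C. Plating efficiency is CFU/mL with dye divided by CFU/mL without, where CFU means colony-forming units. Divide the wild type's value by the knockout's to get fold sensitivity. Compare dye-free spots too, but don't skip counting, because dense patches conceal losses.

Then try calcofluor white (50 µg/mL) and trypan blue (20 µg/mL) in separate 0.5% agar plates. Include a known EPS-negative strain, and lower the doses if growth suffers.

Weak staining with both, at comparable growth, supports reduced EPS. Normal staining with poor Congo red survival supports dye sensitivity with no detectable EPS defect, though subtle changes could escape notice. You could also have both problems. How common this sensitivity is remains unclear, so let your plates decide.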